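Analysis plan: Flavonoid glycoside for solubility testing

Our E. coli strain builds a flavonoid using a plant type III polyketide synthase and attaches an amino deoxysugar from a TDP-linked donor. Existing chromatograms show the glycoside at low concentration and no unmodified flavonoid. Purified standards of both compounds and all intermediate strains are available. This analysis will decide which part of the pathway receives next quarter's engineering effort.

The deciding quantity will be R, the producer's molar glycoside plus aglycone divided by molar aglycone from a matched strain without sugar genes, measured in biological triplicate. Conversion cannot guide us, because installing sugar genes can suppress total output while leaving nothing unglycosylated.

If R falls well below one, we will first delete the competing genes rmlC, wecDE and vioAB where present, retaining rmlAB. An R near one will favour synthase work. Tenfold gains are possible for macrolides but uncertain for flavonoids, so we will judge deletions by absolute titre against the parent.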